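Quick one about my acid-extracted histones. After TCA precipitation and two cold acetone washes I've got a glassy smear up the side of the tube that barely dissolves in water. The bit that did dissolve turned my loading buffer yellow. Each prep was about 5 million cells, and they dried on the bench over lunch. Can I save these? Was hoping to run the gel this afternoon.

Yes, they're probably fine. Histones normally form a clear film up the tube wall, and yours have most likely overdried. The yellow is bromophenol blue reporting leftover acid, which is easy to fix.

Use 50 to 100 µl of water per prep in total, and pipette it repeatedly over the whole smear, scraping with the tip. Leave it for 20 to 30 minutes at room temperature with occasional vortexing, or give it five minutes in a sonicating bath. Spin at top speed for five minutes and keep the supernatant. Some insoluble residue is normal and is often mostly other proteins.

For the yellow samples, add 1 M Tris, pH 8 to 8.8, 0.5 to 1 µl at a time until they turn blue, then heat at 95°C for five minutes. If the film won't budge, add 30 to 50 µl of 1x SDS loading buffer directly to the tube, wash it down the wall, neutralise if needed and heat. That is the surest route if you only need a gel or western, but keep some in water if you want mass spectrometry.

To check recovery, run 2 and 5 µl of the soluble fraction beside the SDS-dissolved residue on a 15% gel and stain with Coomassie. You should see the core histones between about 11 and 17 kDa, and 5 million cells should give plenty for several gels. Match loading by those bands, since histones read poorly by A280 and Bradford. For a western, 0.5 to 2 µg per lane and a 0.2 µm membrane work well. If both fractions are empty, the film was probably lost during the washes, and whole cells boiled in SDS buffer and sonicated will do for most histone blots.

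Next time, remove all the TCA after a brief second spin, rinse the whole wall with acetone, adding a third wash, and air dry for only 10 to 20 minutes.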